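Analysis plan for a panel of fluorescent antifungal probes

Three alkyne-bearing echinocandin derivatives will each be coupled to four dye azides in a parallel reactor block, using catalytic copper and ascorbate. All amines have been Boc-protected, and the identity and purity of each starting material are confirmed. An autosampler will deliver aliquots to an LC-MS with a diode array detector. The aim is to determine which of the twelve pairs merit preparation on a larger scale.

Every screening vial will contain a copper ligand from the outset. Echinocandins can bind metals, and protection leaves their closely spaced hydroxyl and amide groups available. These may sequester the catalyst, so a ligand-free screen could reject perfectly usable pairs.

1. Charge each vial with protected alkyne at about 8 mM in DMF and two equivalents of azide, under argon.
2. Dispense premixed copper(I) iodide and 2,2′-bipyridine at 0.2 equivalents each, followed by 0.4 equivalents of sodium ascorbate. Treat these amounts as provisional.
3. Include one matched vial without bipyridine for each peptide. Support for the ligand is limited and experience across laboratories is mixed, so its benefit must be checked here.
4. Sample after two hours at room temperature. Heat slow reactions to 60°C and sample again.
5. Calculate each expected neutral mass as M = alkyne mass + azide mass. Search near m/z M + 1 and (M + 2)/2. Score a pair as positive when the expected mass appears, the alkyne declines, and the new peptide peak absorbs at the dye's wavelength.
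6. For stalled pairs, test the azide against a simple alkyne in the presence and absence of peptide. If both fail, examine the reagents and oxygen exclusion. If only the vial with peptide fails, compare more copper-bipyridine with THPTA or TBTA on a small scale. Those ligands are standard, though unproven for this panel.
7. Purify confirmed products on C18 using 10–90% acetonitrile in water with 0.1% TFA.
8. After checking that each dye tolerates acid, remove the Boc groups in concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.

Any improvement with bipyridine will be reported as a ligand effect. It would not prove sequestration, because the ligand may also stabilize copper(I) or speed up catalysis.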